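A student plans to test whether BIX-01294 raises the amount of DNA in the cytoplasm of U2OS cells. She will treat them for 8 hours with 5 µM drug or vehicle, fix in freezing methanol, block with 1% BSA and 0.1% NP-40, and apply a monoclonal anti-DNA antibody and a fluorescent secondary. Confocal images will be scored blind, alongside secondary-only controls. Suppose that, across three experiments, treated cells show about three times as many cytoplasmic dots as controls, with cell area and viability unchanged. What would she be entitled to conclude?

I picture the cell spending eight hours with the drug and then being fixed within seconds by cold methanol. There is no long recovery or live staining in which the response could fade, and the detergent arrives only after fixation. Unchanged area and viability also make spreading or dying cells poor explanations for the extra dots.

My first concern is that the antibody can recognise mitochondrial DNA, so nucleoids may supply much of the baseline. Could they supply the increase? The cell would have to roughly triple its mitochondrial genomes in eight hours, well under one division cycle, which is unlikely. Stress could instead separate clustered nucleoids or make them easier to stain, but a threefold gain would require extensive clustering or masking in the controls. Mitochondrial fragmentation alone would not do it, since most nucleoids already appear as separate spots and stress often clumps them. I think this could contribute, but it is unlikely to explain the whole change.

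I also consider where the drug goes. BIX-01294 is a lipophilic weak base, so besides inhibiting G9a it can accumulate in lysosomes and disturb autophagy. The cell might then retain DNA that it would normally digest. That is plausible at this dose, but it would still be a real accumulation of DNA in the cytoplasm, so it affects the explanation more than the observation. Drug-treated secondary-only samples would reveal any vesicles that merely fluoresce or trap the secondary.

With those controls clean, I think she can conclude that BIX-01294 produces about three times as many antibody-detectable cytoplasmic DNA foci, which supports an increase in cytoplasmic DNA. She has not shown that DNA mass tripled, that the DNA is nuclear or free in the cytosol, or that G9a inhibition is responsible. DNase treatment would confirm the signal's identity, and TFAM or TOM20 and LAMP-1 co-staining would help to locate it.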